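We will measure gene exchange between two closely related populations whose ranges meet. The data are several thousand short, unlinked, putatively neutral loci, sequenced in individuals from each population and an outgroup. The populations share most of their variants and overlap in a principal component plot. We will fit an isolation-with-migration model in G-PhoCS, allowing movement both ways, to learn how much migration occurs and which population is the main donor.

Such extensive sharing arises from recent separation, frequent interbreeding or both. Beyond about one effective migrant per generation, populations approach panmixia and probably retain little record of which way lineages moved. G-PhoCS can then return different rates and opposite directions from identical data, even when each chain mixes well.

We will therefore run at least three independently seeded chains and convert each using Nm(A to B) = M(A to B) × θ(B) / 4, where M is the mutation-scaled migration rate and θ(B) is the recipient's mutation-scaled size. If either direction exceeds about 1, both estimates will be considered suspect. All runs will be shown, and conflicting chains will not be pooled.

Because this threshold rests on limited evidence, we will simulate our population sizes, split time and sampling under one-way and symmetric migration at Nm of 0.01, 0.1, 1, 2 and 10, analysing each dataset repeatedly with our settings. Naming a donor will require agreement among real runs, recovery of simulated directions and no spurious asymmetry. Otherwise, we will report estimates above the threshold as high gene flow of unresolved size and direction.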